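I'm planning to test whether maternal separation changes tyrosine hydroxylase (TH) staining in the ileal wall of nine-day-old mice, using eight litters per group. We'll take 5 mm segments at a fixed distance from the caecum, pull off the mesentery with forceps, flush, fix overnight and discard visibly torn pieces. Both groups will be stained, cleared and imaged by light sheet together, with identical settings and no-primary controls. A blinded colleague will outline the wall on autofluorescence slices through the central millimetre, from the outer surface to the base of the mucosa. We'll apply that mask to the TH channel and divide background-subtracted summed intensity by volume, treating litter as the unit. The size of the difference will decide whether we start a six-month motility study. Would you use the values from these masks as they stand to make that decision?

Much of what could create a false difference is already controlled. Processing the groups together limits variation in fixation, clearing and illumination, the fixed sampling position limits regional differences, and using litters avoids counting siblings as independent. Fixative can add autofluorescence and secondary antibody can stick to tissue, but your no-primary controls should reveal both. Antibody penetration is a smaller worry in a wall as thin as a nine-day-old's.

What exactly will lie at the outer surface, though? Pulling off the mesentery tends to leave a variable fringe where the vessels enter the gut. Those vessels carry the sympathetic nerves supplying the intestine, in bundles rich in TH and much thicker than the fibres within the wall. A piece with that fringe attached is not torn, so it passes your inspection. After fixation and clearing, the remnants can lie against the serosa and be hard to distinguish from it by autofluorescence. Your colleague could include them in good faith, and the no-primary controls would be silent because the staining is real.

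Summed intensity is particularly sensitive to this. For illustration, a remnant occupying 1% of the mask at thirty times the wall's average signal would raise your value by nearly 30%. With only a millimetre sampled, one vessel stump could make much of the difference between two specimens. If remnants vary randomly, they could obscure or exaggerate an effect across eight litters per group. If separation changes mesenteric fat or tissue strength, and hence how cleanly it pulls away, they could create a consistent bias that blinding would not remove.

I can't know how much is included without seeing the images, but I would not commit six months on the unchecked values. The same pull could also take away tissue that belongs in the measurement. The mesentery is continuous with the serosa, and just beneath that lie very thin muscle and the richly innervated myenteric plexus. If those peel off, the tube stays closed and your colleague traces exposed submucosa as the outer surface. That would probably lower the value, and removing remnants would do nothing to correct it. Limited experimental evidence from cleared gut suggests that such loss can be invisible by eye and barely apparent in slices, so it needs looking for in three dimensions.

Have your colleague, still blinded, reconstruct each segment's surface from autofluorescence and TH and rotate it to find steps where muscle ends. Keep only wall with both myenteric and submucosal plexuses, rejecting segments that have none, but retain dim areas whose layers are intact. Cut out incoming bundles by following their course from outside the wall, since a brightness cutoff would also remove plexus.

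Compare the excluded fraction between groups in case one peels more readily. Then recalculate intensity per volume and let that difference, with its confidence interval, decide the motility study.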